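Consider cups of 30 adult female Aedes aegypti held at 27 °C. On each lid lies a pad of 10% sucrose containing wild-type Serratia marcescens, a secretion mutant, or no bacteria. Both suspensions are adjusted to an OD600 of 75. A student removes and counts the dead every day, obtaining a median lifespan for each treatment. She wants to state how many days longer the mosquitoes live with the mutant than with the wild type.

Start with what the pad supplies. For a control female it provides sugar and clean water. For an exposed female it provides sugar and bacteria, with nothing clean to drink. She might avoid it and dehydrate, need extra water after gut injury, or reinfect herself out of thirst. These mechanisms are untested, but the control experiences none of them.

Let W(s) be median survival on treatment s with separate water, and N(s) the median without it. Define the water effect as

E(s) = W(s) − N(s).

The student's comparison is therefore

N(mutant) − N(wild) = [W(mutant) − W(wild)] − [E(mutant) − E(wild)].

It matches the gap between watered mosquitoes only if the two water effects are equal. Subtracting the control from both strains changes nothing, because it cancels.

The effects need not be equal. Water may add a few days with a wild type and approaching two weeks with an attenuated mutant. The ranking can then survive while a week or more of the gap disappears. Evidence for these sizes is narrow, and the effect is not established at low doses, so E must be measured for each treatment.

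1. To obtain W, give all three treatments a second feeder of sterile water, changed daily and out of wicking range. Choose this condition if only one is affordable.
2. To obtain N, run matched cups from the same cohort without water.
3. To keep the offered dose comparable, renew all sugar together and give exposed cups no clean sugar.
4. To verify infection, plate about six guts per group from spare cups on selective agar at 24 to 48 hours. Require at least four positives in exposed groups and none in controls. Recount later.
5. Calculate each E, test the strain-by-water interaction in a survival model accounting for cup and cohort, and report W and N separately.

A positive E with unchanged gut loads suggests water stress. With reduced loads, it may reflect lower intake or clearance. Excess mortality that remains with water is unlikely to be thirst alone.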